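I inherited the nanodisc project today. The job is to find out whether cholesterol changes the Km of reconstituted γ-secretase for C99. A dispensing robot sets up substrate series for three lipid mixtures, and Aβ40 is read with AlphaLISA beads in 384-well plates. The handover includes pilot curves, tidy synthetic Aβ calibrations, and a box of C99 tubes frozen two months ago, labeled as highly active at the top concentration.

I am tempted to load those tubes onto the robot, but their label only vouches for saturation. Km also depends on the dilute wells, where frozen C99 can give scatter, lags or steps, especially after a week. AlphaLISA still relies on bead proximity, so an Aβ aggregate could hold a donor and an acceptor together just as in AlphaScreen. I could mistake that for a cholesterol effect, and the synthetic calibrations would never warn me.

I will get the nanodiscs ready first, then elute, neutralize and quantify new C99 and dispense it immediately into all three mixtures. Plates will be read promptly.

I also need wells for serial dilutions of real low-substrate reactions from each mixture, with standards matched for C99. Back-calculated concentrations, meaning each result times its dilution factor, must agree within replicate error. Only then will I fit v = Vmax[S]/(Km + [S]) and compare apparent Km values.

The storage evidence is thin and the mechanism inferred, so I will put one old tube through the same dilution test before judging the box.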